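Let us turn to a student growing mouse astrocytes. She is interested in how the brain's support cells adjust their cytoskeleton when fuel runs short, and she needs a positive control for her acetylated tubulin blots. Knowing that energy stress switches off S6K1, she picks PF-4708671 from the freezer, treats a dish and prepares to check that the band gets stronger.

If that band fades, she may wrongly declare her assay broken. You see, stress strips phosphate from S6K1 at Thr389, while this inhibitor makes it build up. Both stop the enzyme, but the dephosphorylated form seems to be what helps acetylation. Her supposed positive control could therefore push acetylation down, with the protein still present. That is an extrapolation for astrocytes, so she should run vehicle, drug and real stress side by side, measuring phospho-Thr389, phospho-S6 and acetylated tubulin against their totals. Then she can choose a control that demonstrably raises acetylation.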